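Anyone measuring heat production in mouse fat might assume that rewarming undoes a few hours on ice. It does not restore the resting output, for reasons still unknown, even though brown fat reaches a normal peak when given a stimulant.

A microbiologist might assume that digested lactoferrin can be heated because this milk protein's best-known antibacterial fragment is heat-stable. Yet the digest can weaken greatly, possibly because other fragments aggregate. Both mistakes let one hardy feature speak for a whole sample's temperature tolerance.

Exercise

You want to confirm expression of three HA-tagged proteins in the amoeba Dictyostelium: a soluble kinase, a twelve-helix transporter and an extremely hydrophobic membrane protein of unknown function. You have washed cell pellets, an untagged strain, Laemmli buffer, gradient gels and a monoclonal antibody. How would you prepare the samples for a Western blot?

Solution

The tempting answer is 37°C for everything, since boiling can aggregate membrane proteins. But that is a conventional safeguard, as ice is. The kinase and transporter might survive it, like the heat-stable fragment, while the third protein goes missing and is declared unexpressed.

Limited evidence from malaria parasites shows that even 37°C can conceal a very hydrophobic protein, probably by aggregation, and that room temperature can reveal it. Suspect this in the amoeba, and build the test into the first blot.

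Digest the pellets with DNase I before adding an equal volume of room-temperature 2× Laemmli buffer. Split each lysate, including the untagged one, and hold the portions at room temperature or 37°C for 45 minutes. Run equal amounts in adjacent lanes, include a long exposure, and choose the temperature separately for each protein.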